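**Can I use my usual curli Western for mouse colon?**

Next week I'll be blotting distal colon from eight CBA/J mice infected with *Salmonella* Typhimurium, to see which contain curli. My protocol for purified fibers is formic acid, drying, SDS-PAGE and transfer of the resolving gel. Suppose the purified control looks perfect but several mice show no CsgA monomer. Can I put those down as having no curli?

You could end up calling curli-containing colons negative. With this tissue and infection, one acid treatment leaves anti-curli signal up in the well, which your transfer omits. The likely explanation is that incompletely depolymerized fibers are too big to enter the gel. Purified curli give bands after a single treatment, so your control won't warn you.

Grind the colon under liquid nitrogen and boil 50 mg for 10 minutes in 500 µL of 1× SDS sample buffer. Spin for 5 minutes at 25,000 × g and give the pellet two water washes. **Then do the following three times:** add 500 µL of 90% formic acid in a hood, hold at −80°C for an hour, and lyophilize for 24 hours on an acid-compatible machine.

Resuspend in 50 µL of 1× sample buffer, spin for 2 minutes at the same force, and load 20 µL of supernatant without boiling. Transfer the entire gel, wells included. Process uncolonized colon alongside, since staining in the well may be nonspecific and settles nothing alone. For any mouse still lacking subunit bands, write "CsgA not detected."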